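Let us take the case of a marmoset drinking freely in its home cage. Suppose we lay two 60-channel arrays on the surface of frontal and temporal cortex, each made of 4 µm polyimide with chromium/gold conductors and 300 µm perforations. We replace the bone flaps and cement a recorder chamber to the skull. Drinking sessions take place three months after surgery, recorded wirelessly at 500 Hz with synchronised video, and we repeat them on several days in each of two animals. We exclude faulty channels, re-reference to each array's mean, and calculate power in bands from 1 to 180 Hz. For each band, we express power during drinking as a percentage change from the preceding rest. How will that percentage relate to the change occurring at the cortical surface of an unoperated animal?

We are dividing drinking power by rest power recorded moments earlier through the same contact, so let's ask what survives that division.

Over three months, tissue could grow beneath the array or contacts could deteriorate. But if that halves the amplitude, both powers fall fourfold and our percentage is unchanged. To mislead us, the signal must approach the noise floor, most plausibly near 180 Hz, or the cortex itself must respond differently. Even with noise making up a tenth of resting power, a true 50% rise would read as 45%. A perforated 4 µm film conforms to the brain, allows fluid exchange and penetrates nothing, so substantial damage is unlikely. Acute surgical effects should have settled, and we exclude failed channels.

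Licking and jaw muscles could add high-frequency power specifically during drinking, which would not divide out. However, our contacts lie beneath replaced bone, and subtracting the array mean removes much of what distant muscles contribute. It also removes neural activity shared across the array, so we are measuring local changes.

We should therefore expect the percentage to approximate the equivalently referenced change in an unoperated animal, in both direction and size, with perhaps slight underestimation in the highest bands.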